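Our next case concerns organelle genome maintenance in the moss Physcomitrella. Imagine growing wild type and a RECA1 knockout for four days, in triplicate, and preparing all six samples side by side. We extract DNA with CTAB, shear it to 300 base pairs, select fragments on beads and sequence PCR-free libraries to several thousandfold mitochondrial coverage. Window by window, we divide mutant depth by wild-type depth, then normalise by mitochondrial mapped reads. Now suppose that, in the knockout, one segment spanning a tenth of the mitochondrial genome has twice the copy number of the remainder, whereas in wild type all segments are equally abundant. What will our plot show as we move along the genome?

We begin with the fact that depth in a window reflects both its copy number and how efficiently its DNA is recovered and sequenced. We might wonder whether differences in base composition, acting through shearing or sequencing, could distort the picture. To do so, they would have to affect the same window differently in the two strains. Our samples are prepared side by side without PCR, so these biases are modest and shared, and they largely cancel when we divide mutant by wild type. At several thousandfold coverage, counting noise is also far smaller than a twofold change.

Next we work through the normalisation. If we give nine tenths of the mutant genome a copy number of one and the remaining tenth a copy number of two, the average is 0.9 × 1 + 0.1 × 2 = 1.1. Scaling by mitochondrial mapped reads expresses each window relative to that average and removes any difference in total mitochondrial DNA between the strains. We therefore obtain 1/1.1 for the ordinary windows and 2/1.1 for the amplified ones. Both are divided by the same factor, so their contrast is preserved.

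As we move along the genome, we will see a nearly flat baseline at about 0.91, a step up to a plateau at about 1.82 across the amplified tenth, and a step back down. The segment stands twice as high as its surroundings.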